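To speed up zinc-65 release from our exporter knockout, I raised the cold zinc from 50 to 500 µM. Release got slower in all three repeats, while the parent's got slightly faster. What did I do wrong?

Probably nothing in your handling, but 500 µM is likely overloading the knockout, with cold zinc entering faster than it can leave. The internal pool swells, and the label competes with more unlabelled zinc for whatever low-capacity export remains, so counts leave more slowly even if total zinc efflux is unchanged. The parent has the capacity to cope, and displacing label from binding sites speeds its release a little.

The same overload can also be toxic, since 500 µM could impair the knockout's energy supply while sparing the parent. Zinc phosphate precipitation can also trap counts on filters, but that should affect both strains.

To check, chase both strains with 0, 10, 50, 150 and 500 µM zinc, and check viability and ATP or respiration at the end. Measure total zinc by ICP-MS in parallel unlabelled samples before and after, since counts can't show overload. Slowing with soaring zinc in healthy cells points to competition. If the cells also suffer, both effects may contribute. A cell-free tube with label and 500 µM zinc will reveal any precipitate.

For routine work, find the zinc concentration that halves each strain's growth (IC50) in your assay medium, as the knockout's can be far lower. Start near a tenth of the knockout's value, keeping a large excess over the tracer. If 50 µM fits, go back to it and sample for longer. Or use a zinc-free chase with 0.1 to 1 mM EDTA to prevent reuptake, checking that the cells tolerate it. Keep these three repeats, because the opposite responses are useful evidence that your exporter matters under zinc load.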